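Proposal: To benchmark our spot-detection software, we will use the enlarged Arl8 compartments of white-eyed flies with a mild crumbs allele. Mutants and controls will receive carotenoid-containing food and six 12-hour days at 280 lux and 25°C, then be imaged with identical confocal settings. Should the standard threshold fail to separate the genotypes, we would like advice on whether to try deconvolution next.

Review: Your benchmark treats a conditional phenotype as a permanent property of the stock. A difference that arises under strain may never form when the strain is slight, and no analysis can then recover it.

This enlargement is driven by light, probably through the rhodopsin that must be degraded. Its minimum requirement hasn't been established, but 280 lux could leave the genotypes alike, and you would blame software that had measured them correctly.

Change the lighting before the processing, preferably from the outset. Use 2,100–2,500 lux at the vials for 12 hours a day, with dark nights, a cycle that preserves this mutant's retina for ten days. Fix both genotypes about six hours after lights-on. Accept a batch once controls show Arl8 rows and phalloidin confirms sound mutant rhabdomeres, and then test the software on spot size and intensity.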